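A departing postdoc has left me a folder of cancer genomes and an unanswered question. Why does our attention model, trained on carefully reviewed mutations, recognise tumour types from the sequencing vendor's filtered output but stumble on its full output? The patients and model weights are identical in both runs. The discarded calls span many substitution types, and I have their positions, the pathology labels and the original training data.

Many error types being present does not make them equally harmful. Deleting just one systematic artefact might restore most of the accuracy, so I will look for that first. I want the trinucleotide classes enriched among discarded calls, relative to retained and training calls, in cancer after cancer. After checking their flanking repeats, I will delete each class's discarded calls separately and compute (new accuracy − full-output accuracy) / (filtered accuracy − full-output accuracy). How widely such dominance holds is uncertain, so my best candidate must also work on patients withheld from the search.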